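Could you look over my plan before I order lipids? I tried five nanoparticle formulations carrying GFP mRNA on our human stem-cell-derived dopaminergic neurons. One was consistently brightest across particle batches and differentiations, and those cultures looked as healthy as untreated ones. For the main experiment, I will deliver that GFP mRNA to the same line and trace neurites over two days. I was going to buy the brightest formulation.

Go ahead and buy it. Brightness can rank formulations wrongly when GFP stands in for a different cargo, such as Cas9 mRNA plus guide, because performance depends on what the particles carry. In your experiment, the GFP transcript you screened is the final cargo, and fluorescence is the outcome you need. Your screen therefore answers the question directly, and you have already checked repeatability and cell health. Keep the dose and preparation conditions you tested, set an exposure that resolves the thin processes, and start tracing.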